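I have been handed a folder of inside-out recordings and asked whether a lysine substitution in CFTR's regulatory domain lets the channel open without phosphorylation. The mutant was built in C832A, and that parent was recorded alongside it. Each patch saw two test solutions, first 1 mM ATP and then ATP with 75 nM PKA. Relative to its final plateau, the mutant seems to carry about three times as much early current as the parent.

A hasty verdict would throw away this threefold difference as C832A background, and that would be a mistake. I remember why the number sounds suspicious. Cytoplasmic MTSET can leave that parent with two to three times its starting current, while MTSES can inhibit it severely and for good. Experience elsewhere is mixed, so I would check both on our own parent before any labeling work.

But those effects require exposure to the reagent. These patches received ATP and kinase, and the lysine was encoded in the construct. I have nothing to divide out, and the normal comparison stands.

I will subtract leak, confirm that the PKA response has leveled off, and calculate I(ATP alone)/I(after PKA) for every patch. That ratio accounts for differing channel numbers. Then I will compare mutant with parent across patches and report the uncertainty, watching the leak estimates because the early currents are small.

If the mutant's fraction is reliably higher, I will report increased PKA-independent activity. I will leave open whether charge explains it, since lysine also changes the side chain's shape.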